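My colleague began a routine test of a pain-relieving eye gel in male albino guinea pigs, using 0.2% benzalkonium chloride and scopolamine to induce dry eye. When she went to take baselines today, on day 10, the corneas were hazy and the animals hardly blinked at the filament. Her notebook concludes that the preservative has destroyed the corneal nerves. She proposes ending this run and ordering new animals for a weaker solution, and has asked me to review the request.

The request is premature. Near-anesthesia at day 10 is expected with this regimen and probably reflects acute injury. It seems reasonable that continued exposure to something neurotoxic would keep the eye numb, yet by about day 21 the edema and ulcers mostly resolve and the cornea becomes hypersensitive. Stopping now could waste a usable cohort, while starting the gel now would confuse its action with that transition. I recommend these steps.

1. Have the veterinarian examine the animals today, and confirm the monitoring schedule and humane endpoints. Individual ulcers can deepen, and those endpoints override the timetable.
2. Check that pre-induction thresholds and saline controls are in place.
3. Keep the regimen unchanged. For animals near 350 g, that means 0.2% benzalkonium chloride in each eye three times daily and 0.5 mg subcutaneous scopolamine hydrobromide four times daily.
4. Take the baseline on day 21. Record spontaneous blinks and eyelid opening before anything touches the eye. Begin the Cochet-Bonnet filament at 60 mm and retract it 5 mm at a time until two of three touches produce blinking. Established animals should respond near 50 mm, and controls near 25–30 mm.
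5. Randomize when swelling and ulcers have largely gone, staining and reduced tearing remain, and sensitivity is above that of controls. If not, reassess welfare and test again later.
6. Apply gel or vehicle from day 22 through day 35, with both inducing agents continuing.
7. Compare groups on the same days. Vehicle animals should remain hypersensitive and may approach the 60 mm limit. Shorter lengths indicate relief only when they move toward normal without worsening of the cornea.

The time course comes from one laboratory, and the numb phase has not been quantified, so she should track it with serial examinations. A weaker solution would need its own pilot of at least three weeks.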